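Dear student,

Seeing a wheat mutant equally sterile with and without added zinc, you might decide that zinc is irrelevant. Yet zinc is the cause. These plants cannot trap the surplus in their stems, so plain compost already poisons their flowers. On a very low zinc feed they set seed.

You might equally judge two synthetic links between organelles interchangeable because both boost calcium transfer in normal cells. They can differ once the natural link is depleted, probably because it was covering for the weaker one. Each comparison starts with the supposed treatment already in place.

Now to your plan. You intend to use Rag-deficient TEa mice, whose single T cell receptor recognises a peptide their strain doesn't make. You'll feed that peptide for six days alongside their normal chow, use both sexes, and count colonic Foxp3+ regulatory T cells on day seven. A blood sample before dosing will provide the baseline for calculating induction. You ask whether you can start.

The colon may have its own supply of antigen, as compost has zinc and cells have links, and blood could miss the consequences. You would then attribute every resident Treg to your peptide.

For TEa I only suspect this. But Rag-deficient DO11.10 mice never fed their antigen, ovalbumin, can have proportionally more Tregs among intestinal CD4+ cells than wild type, with none in thymus and hardly any in spleen. The cells probably arise through food or microbial cross-reaction, although Helios, Neuropilin-1 and demethylation make them look thymic. Other groups' results are uneven, so test our animals.

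We can't withdraw an unknown antigen as we would zinc, and purified diet may only lessen the background. Please first measure percentages and numbers in untreated colon, spleen and thymus, on chow and on purified casein diet from before weaning. Then replace the blood baseline with colons from littermates eating the same diet without peptide.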